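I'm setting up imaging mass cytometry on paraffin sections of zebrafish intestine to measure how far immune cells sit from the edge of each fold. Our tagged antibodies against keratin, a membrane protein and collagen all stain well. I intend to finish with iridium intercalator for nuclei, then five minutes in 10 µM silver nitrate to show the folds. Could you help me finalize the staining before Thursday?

Silver nitrate applied after an iridium intercalator can form flakes containing both metals, even at 10 µM. These can pass for nuclei in your folds, and discarding the silver channel leaves their iridium behind.

Leave the silver out. After ten minutes in intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight. Outline the folds with your three structural markers: scale each as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles, clip between zero and one, and average. Segment using that composite plus iridium.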